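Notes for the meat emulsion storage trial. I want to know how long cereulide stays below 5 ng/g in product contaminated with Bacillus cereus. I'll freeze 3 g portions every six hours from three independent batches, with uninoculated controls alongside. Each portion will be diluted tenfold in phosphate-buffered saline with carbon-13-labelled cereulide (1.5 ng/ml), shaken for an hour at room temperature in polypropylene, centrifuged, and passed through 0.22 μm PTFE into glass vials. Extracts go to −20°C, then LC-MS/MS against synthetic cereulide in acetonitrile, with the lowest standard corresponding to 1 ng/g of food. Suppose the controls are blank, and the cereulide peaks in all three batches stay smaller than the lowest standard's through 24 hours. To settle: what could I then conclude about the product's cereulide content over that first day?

Cereulide is an extremely hydrophobic cyclic depsipeptide with almost no solubility in water. In a meat emulsion it will sit in the fat and on protein and bacterial surfaces. It is very stable, so freezing and shaking should not destroy it, but PBS offers it little reason to leave the food. Centrifugation will remove most of it with the fat layer and pellet. The little that is dispersed in the buffer can then adsorb to polypropylene or be retained on PTFE. The acetonitrile standards suffer none of these losses.

With the lowest standard equivalent to 1 ng/g, recovery below 20% would make food containing 5 ng/g fall beneath it. Recovery from a fatty product into filtered saline is likely to be far lower than that, and ion suppression could shrink the peak further. Blank controls and agreement between batches would look the same whether toxin was absent or simply discarded.

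The labelled standard could expose the problem, but cannot repair it. Added in PBS, it can stick to the container before meeting the sample, then disappear into fat and onto the filter. At full recovery its peak should be roughly fourteen times that of the lowest standard, which is about 0.1 ng/ml. It will probably be tiny or absent. Even surviving label may not have equilibrated with toxin inside the food, so a ratio correction could still underestimate the content.

The result would therefore not show that cereulide stayed below either 1 or 5 ng/g during the first day, and the product could contain considerably more. The portions should instead be spiked directly with label in organic solvent, allowed to equilibrate, and homogenised in acetonitrile, keeping the extract solvent-rich throughout. Recovery and quantification should be verified in emulsion spiked at 1 and 5 ng/g, including any filtration, before a storage time is assigned.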